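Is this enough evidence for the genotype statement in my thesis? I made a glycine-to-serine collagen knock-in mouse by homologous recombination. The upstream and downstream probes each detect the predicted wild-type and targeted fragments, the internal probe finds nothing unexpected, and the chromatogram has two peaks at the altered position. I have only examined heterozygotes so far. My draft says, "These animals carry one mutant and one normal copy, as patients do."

A Southern fragment's size describes only the DNA between two restriction sites. It cannot tell you how many times that interval occurs. A targeting event that duplicates a larger region can therefore leave normal and mutant copies side by side and pass all three probes. Your two peaks just show that both bases exist somewhere.

Your sentence states a count, so make one. Assay a shared sequence close to the mutation by digital PCR, normalise to an unlinked autosomal gene, and scale wild-type littermates to two. Carriers should also come out at two, with equal normal and mutant counts in an allele-specific assay. A retained copy gives three, with normal outnumbering mutant two to one. Such mice could make less mutant collagen, proportionally, than you assume.

Alternatively, obtain homozygotes, even as embryos, and show that the wild-type band and base vanish.

The frequency of this problem is not well established, so let your own animals settle it. Meanwhile, write that the mutation is present and the fragments agree with correct targeting.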